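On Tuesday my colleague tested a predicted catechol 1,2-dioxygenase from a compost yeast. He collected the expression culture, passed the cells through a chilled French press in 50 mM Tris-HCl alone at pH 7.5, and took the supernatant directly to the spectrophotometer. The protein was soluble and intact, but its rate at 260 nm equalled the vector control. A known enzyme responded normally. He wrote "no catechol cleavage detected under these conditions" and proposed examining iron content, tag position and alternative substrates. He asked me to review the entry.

A negative lysate assay is informative only if the preparation would have let a working enzyme stay active. For yeast catechol dioxygenases, that is doubtful when the buffer includes Roche cOmplete EDTA-free, which can leave just a trace of activity, or EDTA itself. It is also doubtful after the extract has been frozen or kept overnight. In those cases I would request a new preparation before any work on the protein.

Here the only buffer component was Tris, and newly collected cells went from press to cuvette without a pause. There is no inhibitor to omit and no storage step to remove, so I approve the entry and the proposed work as written.

He should determine whether the protein carries iron, try the tag at the other end, and assay related substrates such as hydroxyquinol with their own blanks. His cautious wording should stay until those results are available. In particular, hydroxyquinol cleavage would not by itself overturn the annotation, because a true catechol dioxygenase can handle both compounds well.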